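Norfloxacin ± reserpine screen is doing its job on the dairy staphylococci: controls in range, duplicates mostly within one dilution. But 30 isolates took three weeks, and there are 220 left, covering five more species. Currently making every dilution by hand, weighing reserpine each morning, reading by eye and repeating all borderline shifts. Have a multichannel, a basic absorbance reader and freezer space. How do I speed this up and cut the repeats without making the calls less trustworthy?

Batch the plates and narrow the question. Use the multichannel to dispense norfloxacin at twice final strength from deep-well master dilutions, seal, and store at −70 °C or below. Freeze single-use reserpine aliquots in DMSO and add it with the inoculum, keeping your current concentration and matching the solvent. Batches of 20 to 30 isolates should be manageable.

Run each pair on one plate from one suspension, in duplicate. Fix the rule now: fourfold or more in both is positive, twofold or less in both is negative, and only disagreements get one repeat.

Use blank-corrected OD600, starting with 90% inhibition as the cutoff, and check the new workflow against about ten finished isolates. Keep your control strains in every batch and reserpine-only wells for every isolate. Glance over each new species, since clumping fools readers.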